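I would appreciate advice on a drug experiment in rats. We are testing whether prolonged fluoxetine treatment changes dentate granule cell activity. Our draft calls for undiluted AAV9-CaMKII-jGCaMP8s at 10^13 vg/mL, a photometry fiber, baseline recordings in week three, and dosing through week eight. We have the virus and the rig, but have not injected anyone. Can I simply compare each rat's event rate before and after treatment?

That comparison could credit fluoxetine with activity caused by your sensor. Abundant jGCaMP8s or GCaMP6s in granule cells can trigger generalized seizures, usually six to eight weeks after injection, just when you would measure the drug effect. With fibers, even your baseline might be affected.

The biggest improvement is to switch to GCaMP6f, despite its lower sensitivity. Then try a dilution series in implanted rats for the whole eight weeks and choose the weakest dose you can record from. Swapping promoters is no dependable fix.

Give these rats and GFP controls weekly EEG, EMG and video lasting 24–48 hours. Measure 19–23 Hz power over 5-second windows in 2-second steps, and review excursions above 2–3 standard deviations by eye. Also look for enormous, prolonged photometry events, although short sessions can miss them.

In the main experiment, include vehicle-treated rats matched for time since injection, and report any seizing animals separately. The warning rests on sparse mouse data, so let your pilot establish the risk in rats, including with GCaMP6f.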